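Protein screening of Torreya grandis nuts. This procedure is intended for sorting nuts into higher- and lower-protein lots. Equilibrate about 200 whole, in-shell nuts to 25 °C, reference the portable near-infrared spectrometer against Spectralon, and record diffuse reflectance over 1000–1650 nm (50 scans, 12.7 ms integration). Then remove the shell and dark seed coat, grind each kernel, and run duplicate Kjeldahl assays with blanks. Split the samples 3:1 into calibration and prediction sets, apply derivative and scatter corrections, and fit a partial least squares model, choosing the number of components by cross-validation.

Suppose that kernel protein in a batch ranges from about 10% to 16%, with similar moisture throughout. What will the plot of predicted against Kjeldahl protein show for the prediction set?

I start from why near-infrared protein calibration works so well on flour and grain. The light passes through the same material that is later digested, with at most a thin covering, so the weak N–H absorptions near 1500 nm track nitrogen. Here the spectrometer sees a woody shell, then a dark seed coat and possibly an air gap, while Kjeldahl measures only the kernel beneath them.

How much does that matter? Diffuse reflectance in lignified material is dominated by roughly the outer millimetre or less, which is comparable to a nut shell. Penetration is better near 1000–1100 nm, but protein bands there are very weak. Near 1500 nm, shell cellulose and water absorb strongly, and any kernel signal must cross the coverings twice. I therefore expect most of the spectral variation to come from shell thickness, composition and curvature. Derivatives and scatter corrections can remove baseline effects, but they cannot restore light that never sampled the kernel.

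The 10–16% range and steady moisture help, but the protein standard deviation is probably only about 1.5 percentage points, so a prediction error much above one point would leave little sorting power. Some correlation may survive through residual kernel signal or shell traits that follow maturity, although the latter could pass a random split and fail on another harvest.

I expect a broad, flattened cloud with a weak to moderate upward trend and a slope well below one. Predictions will bunch towards the mean, around 13%, overestimating low-protein nuts and underestimating high-protein ones. That might crudely enrich the extremes, but it will misclassify many nuts. Before committing, I would scan the same nuts intact, as peeled kernels and after grinding, then compare prediction errors. The exposed kernels should do clearly better, in which case I would grade lots from shelled subsamples.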